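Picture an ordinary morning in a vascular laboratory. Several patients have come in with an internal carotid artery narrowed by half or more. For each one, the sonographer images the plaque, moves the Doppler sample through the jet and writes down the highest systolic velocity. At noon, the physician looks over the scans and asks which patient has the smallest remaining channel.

Before you pick the fastest jet, measure each narrowing from end to end. You might expect length to slow the blood. Yet from about seven millimetres, longer lesions show higher velocities through equal openings, so they look tighter than they are. Model velocity against length divided by area. For velocities well above 2.02 m/s, area in square millimetres is roughly 0.31 × length in millimetres/(velocity − 2.02). Not every laboratory finds this, so check against reference imaging that it beats velocity alone, and never let it settle treatment by itself.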